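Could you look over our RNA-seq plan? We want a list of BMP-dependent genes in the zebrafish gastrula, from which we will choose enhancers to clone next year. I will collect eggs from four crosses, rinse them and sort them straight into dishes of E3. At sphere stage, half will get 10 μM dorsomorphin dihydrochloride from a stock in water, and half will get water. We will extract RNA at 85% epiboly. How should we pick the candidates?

Your list depends on effective inhibition, so remove the chorions before dosing. This treatment moderately dorsalizes dechorionated embryos but reportedly does much less to intact ones, so real BMP targets could look unresponsive.

At about 3 hours, put both groups in 0.5 mg/mL pronase until the first chorions collapse. Wash three times in E3, then dose at sphere in agarose-coated dishes. The evidence is one laboratory's unquantified observation, so compare intact and dechorionated siblings, with and without drug, for elongation at early somite stages. Once dorsalization is confirmed, sequence the dechorionated groups and rank genes by drug response, accounting for clutch.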